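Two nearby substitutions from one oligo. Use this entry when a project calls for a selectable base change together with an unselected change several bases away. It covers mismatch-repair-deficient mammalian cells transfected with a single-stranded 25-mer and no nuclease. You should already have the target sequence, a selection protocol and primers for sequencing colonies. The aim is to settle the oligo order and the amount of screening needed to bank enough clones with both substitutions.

Selection guarantees little beyond the central base, because as few as eight nucleotides of an ordinary oligo reach the genome. The second change needs its own protection, and step 3 matters most.

1. Number the oligo from its 5′ end and put the selectable change at 13 as a locked nucleic acid (LNA). Note which arm holds the second change, because the arms are lost in different ways.
2. For a change at position k in the 5′ arm, use an ordinary DNA base. The protection belongs in the neighbouring backbone, since this arm is apparently cut internally after annealing.
3. Make the three linkages from k to k+3 phosphorothioate, leaving all others phosphodiester. For position 5, these are 5–6, 6–7 and 7–8. This can turn a small minority of double edits into a large majority. Moving the block three bases inward forfeits about half, probably because cuts can still fall between the mutation and the block. Protecting the terminus does not improve retention.
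4. For a change in the 3′ arm, make that base an LNA instead, since exonucleases appear to trim this arm before annealing. Add no LNA further out, as it can sharply reduce editing.
5. Pilot protected and unprotected oligos together. The 5′ rule rests on one position at one locus, so measure your own double-edited fraction p. Rank designs by p multiplied by resistant colonies per cell, because colony count alone can mislead.
6. Plate generously. A 5′ mismatch lowers yield even without mismatch repair.
7. Choose n colonies so that Binomial(n, p) reaches your required count with 95% probability. Five clones take seven colonies at p = 0.9, ten at 0.7 and about ninety at 0.1. Sequence both sites and keep spares.

Do not assume this works in repair-proficient cells, which usually remove both changes, or for donors at nuclease-induced breaks.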